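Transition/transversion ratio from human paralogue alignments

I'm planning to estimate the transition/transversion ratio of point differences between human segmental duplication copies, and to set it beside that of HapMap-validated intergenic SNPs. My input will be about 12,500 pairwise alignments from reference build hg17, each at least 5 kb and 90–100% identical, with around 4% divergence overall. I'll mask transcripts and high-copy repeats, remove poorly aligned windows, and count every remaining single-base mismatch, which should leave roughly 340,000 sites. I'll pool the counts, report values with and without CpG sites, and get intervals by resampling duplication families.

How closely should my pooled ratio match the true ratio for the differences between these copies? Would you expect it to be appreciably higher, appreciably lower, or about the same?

It should be about the same, probably within a percent or two of the true ratio for the sequence you retain.

The thing that could pull it away is error in the reference, since a miscalled base in either copy looks like a real difference and, unlike your SNPs, has not been independently validated. But hg17 is finished sequence, with roughly one error per 10,000 to 100,000 bases. Allowing for both copies gives about 2 to 20 false mismatches per 100,000 aligned bases, against about 4,000 real ones at 4% divergence. Errors would therefore make up roughly 0.05 to 0.5% of your sites.

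Random errors have a transition/transversion ratio near 0.5, so they would push your estimate down. If the true ratio were 2.00, even the upper end of that range would lower it only to about 1.985. Errors would be a larger share in almost identical pairs, but those pairs contribute very few mismatches to pooled counts.

With 340,000 sites, counting noise is also small, giving a standard error of roughly 0.007 on a ratio near 2. Resampling families will give a somewhat wider and more realistic interval, because alignments within a family share mutations.

Expect a value in the region of 2 with CpG sites included and a lower one without them, since CpG changes are mostly transitions. You can set each directly beside the corresponding SNP ratio.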